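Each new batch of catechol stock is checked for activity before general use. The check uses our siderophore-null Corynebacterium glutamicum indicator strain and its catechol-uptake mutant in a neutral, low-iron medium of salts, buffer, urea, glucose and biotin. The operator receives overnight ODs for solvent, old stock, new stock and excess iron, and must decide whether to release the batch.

Use the solvent wells directly as the baseline. Hidden catechol-like iron carriers are a concern in media containing casamino acids, and this recipe has none.

1. Confirm that both strains grow weakly with solvent and well with iron, because the check requires iron limitation.
2. Subtract the blank-corrected solvent OD from each stock's blank-corrected OD to isolate its effect.
3. Release the batch if it matches the old stock within normal assay variation and rescues only the parent, since this shows the expected activity and uptake route.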